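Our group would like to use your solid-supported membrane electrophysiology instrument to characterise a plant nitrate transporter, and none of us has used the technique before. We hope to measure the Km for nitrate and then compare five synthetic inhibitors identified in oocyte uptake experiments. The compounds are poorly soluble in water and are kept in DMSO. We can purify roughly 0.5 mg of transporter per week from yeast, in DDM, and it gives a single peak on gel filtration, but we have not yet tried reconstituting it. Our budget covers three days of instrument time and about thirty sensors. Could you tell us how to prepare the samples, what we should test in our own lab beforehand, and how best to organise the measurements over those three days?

Three days and thirty sensors should be enough, provided you arrive with proteoliposomes that you know are active. Allow three or four weeks for that before booking.

Start with E. coli polar or soybean lipids, destabilise extruded liposomes with detergent, and add protein at lipid-to-protein ratios of 5:1 and 10:1 by weight, using about 0.2 mg each. Remove the detergent with Bio-Beads overnight, resuspend at 5 mg/mL lipid, and flash-freeze in 10 to 20 µL aliquots. Make protein-free liposomes in parallel.

In your own lab, confirm incorporation by flotation and SDS-PAGE. Assuming the transporter is proton-coupled, test thawed vesicles for nitrate-dependent acidification with trapped pyranine, against empty liposomes. Also check each inhibitor's solubility in assay buffer at 1% DMSO, and titrate it in the pyranine assay. If one is unexpectedly weak, try the other lipid mixture, since composition can affect the potency of compounds that reach their site through the bilayer.

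I would organise the visit as follows:

- On day one, use about eight sensors to choose the best preparation and pH (try 5.5 to 7.5). Dilute vesicles to about 1 mg/mL lipid, sonicate briefly, apply 10 µL and centrifuge the sensors. In a buffered 100 mM potassium gluconate background, exchange 10 mM gluconate for nitrate.
- On day two, measure eight nitrate concentrations, initially spanning 0.01 to 30 mM, on four active and three protein-free sensors. Subtracting the controls is essential because nitrate itself produces sizeable artefacts. Repeat a reference concentration regularly to track rundown.
- On day three, use two sensors per inhibitor, with nitrate near its Km, leaving five for controls and repeats. Work upwards in concentration, preincubate for a few minutes, and keep inhibitor and DMSO identical in both solutions.

Hydrophobic compounds accumulate in lipid and tubing, so repeat each dose until the response settles, clean the fluidics between compounds, and never share a sensor between inhibitors. The IC50 values may differ from those in oocytes.

If currents are too small, try longer adsorption or a pH gradient, acidic outside. Bring purified yeast membranes, with and without the transporter, as a fallback, since these can be adsorbed directly.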